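Fly cells start releasing fluorescent dextran within minutes of swallowing it. I read that the actin inhibitor Latrunculin A slows both uptake and release, so after long labelling, treated cells are as bright as controls and a large entry defect is hidden.

I also read about a tagged protein that carries RNA efficiently into plant peroxisomes, yet is barely detectable in those organelles. Possibly the tag hastens its destruction or export. In both cases, what is found inside is a poor guide to how much went in.

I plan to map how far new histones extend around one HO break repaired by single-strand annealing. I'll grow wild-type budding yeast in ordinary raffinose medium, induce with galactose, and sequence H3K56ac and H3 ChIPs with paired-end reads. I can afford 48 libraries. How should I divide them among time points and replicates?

My map would be another inventory of contents. The chromatin is my compartment, acetylated H3 is what enters, and deacetylation takes it out of view. Like the peroxisomal protein, it could arrive in quantity and hardly register. I would then call the patch of new histones tiny or absent, however I divided the libraries.

Indeed, H3K56ac per H3 stays roughly flat at such a break, apparently because sirtuins strip the mark rapidly. A one-minute pulse solves the dextran problem, but I can't pulse deposition, so I must slow removal. I'll first run a qPCR pilot with and without 25 mM nicotinamide, present from before reassembly, comparing a site 0.6 kb away with an uncut locus. Even the protected rise is short-lived, so I'll sample densely as repair product appears. Then I'll spend the libraries on replicated uncut and peak samples from both conditions.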